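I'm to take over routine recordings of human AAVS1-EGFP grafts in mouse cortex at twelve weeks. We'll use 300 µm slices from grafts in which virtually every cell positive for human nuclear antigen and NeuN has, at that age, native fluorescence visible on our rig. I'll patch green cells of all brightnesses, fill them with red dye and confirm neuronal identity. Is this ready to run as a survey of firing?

I'm letting a label define my sample, which makes me ask whom it leaves out. When a tool misses a working subset, the population gets less credit than it deserves. Grafted progenitors can switch off EGFP as they become neurons, even at AAVS1, and if the mature ones vanish, recordings will understate maturity and connectivity.

For that to happen, there must be an appreciable pool of invisible neurons. These grafts have none. Their neurons are defined independently of EGFP, at the recording age, and virtually all can be seen without antibody amplification. Green neurons and graft neurons are effectively the same set.

The plan is ready. I'll target by fluorescence, run the usual current steps, and report firing for the confirmed neurons.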